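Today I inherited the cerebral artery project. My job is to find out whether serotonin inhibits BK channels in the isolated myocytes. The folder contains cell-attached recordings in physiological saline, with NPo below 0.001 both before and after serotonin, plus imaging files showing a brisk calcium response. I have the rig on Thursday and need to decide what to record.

Flat records can arise when two effects oppose each other. Serotonin raises calcium, which opens BK channels, and it may also send a signal that closes them. With so few resting openings, I could hardly see a decrease anyway.

Chelating calcium is tempting, but it would leave even less activity and might disable enzymes such as cytosolic phospholipase A2 that could carry the inhibition. That risk is an inference, but I can avoid it by holding calcium high.

I will keep 1.8 mM calcium in the bath, add 1 µM ionomycin, and record until successive segments agree. Then I will add serotonin without withdrawing ionomycin, allowing three to five minutes initially. My measure of inhibition will be 1 − NPo(serotonin plus ionomycin)/NPo(ionomycin).

Support for this approach is narrow, so I need imaging to verify that serotonin cannot raise calcium further in my cells. I will also run vehicle controls for rundown and watch unitary amplitude for voltage shifts. Even a clear decrease will not tell me its size at normal calcium.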